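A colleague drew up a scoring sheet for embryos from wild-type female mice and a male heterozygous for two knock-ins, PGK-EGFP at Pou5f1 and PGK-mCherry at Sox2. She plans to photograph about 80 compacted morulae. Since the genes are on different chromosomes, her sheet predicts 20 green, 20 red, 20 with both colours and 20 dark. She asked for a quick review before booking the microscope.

The sheet predicts genotypes correctly, but the photographs will probably show about 40 green and 40 dark morulae. Although PGK is called constitutive, a knocked-in copy can stay faint until the embryo strongly transcribes the host gene. That happens around the 8-cell stage for Pou5f1, but only in blastocysts for Sox2.

She should calculate each colour separately as p = t × d, where t is the transmission probability and d is the fraction of carriers detectable. In morulae, green is about 0.5 × 1 and red is about 0.5 × 0. The green-only fraction is then p(green) × (1 − p(red)), or one half, and both red classes are nearly empty. About half of each visible group will carry the Sox2 insertion unnoticed.

To see four equal classes, she should image again around embryonic day 4.5. These timings rest on qualitative evidence, and fluorophore brightness and maturation may contribute. She can check them by following individual embryos beside wild-type controls and then genotyping them.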